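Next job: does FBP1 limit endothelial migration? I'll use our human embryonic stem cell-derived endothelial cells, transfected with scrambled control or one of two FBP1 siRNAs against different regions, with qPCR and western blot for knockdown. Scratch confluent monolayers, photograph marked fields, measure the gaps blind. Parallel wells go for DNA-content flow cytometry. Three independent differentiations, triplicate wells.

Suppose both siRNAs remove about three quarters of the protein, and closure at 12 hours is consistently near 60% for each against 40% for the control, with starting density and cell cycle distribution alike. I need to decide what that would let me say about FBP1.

Each siRNA enters the cell, loads into the silencing complex and can reach either FBP1 transcripts or unintended partial matches. The latter could alter migration, but two different sequences would have to produce the same direction and size of effect by coincidence. Provided their seed sequences differ, that is unlikely. Transfection stress and competition for the silencing machinery are largely shared with the scrambled control, and nonspecific toxicity would more usually slow closure.

Loss of transcript must then become loss of protein, which the western blot confirms. The remaining quarter may retain some function, so the experiment could understate the effect of complete removal.

Finally, the measured gap can be filled by cells moving in or by new cells arising through division. Closure of 60% against 40% is half as much again in only 12 hours. With a doubling time of roughly a day or longer, and confluence slowing division further, proliferation would need to differ markedly to supply that. Similar starting densities and cell cycle distributions make this implausible, even though DNA content does not measure division rate directly. Marked fields tie each final gap to its own starting width.

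The result would support the conclusion that FBP1 restrains migration of these stem cell-derived endothelial cells in a scratch assay, with knockdown increasing 12-hour closure about 1.5-fold. Rescue with siRNA-resistant FBP1 would strengthen this, but is not needed for that statement. Whether the effect works through glycolysis, or extends to sprouting and vessels in vivo, would remain open.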